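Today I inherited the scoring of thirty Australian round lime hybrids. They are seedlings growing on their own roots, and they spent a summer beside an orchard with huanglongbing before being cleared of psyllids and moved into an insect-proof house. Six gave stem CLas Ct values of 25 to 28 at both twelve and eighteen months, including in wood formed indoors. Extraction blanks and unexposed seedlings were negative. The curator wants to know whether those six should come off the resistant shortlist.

My first question is where the DNA in those stems could have come from. If these were scions on infected susceptible rootstocks, I would hesitate. Such a stock can apparently keep feeding bacteria into the scion's phloem, making even its tip positive while its leaves stay negative and its budwood transmits nothing. I would then need leaves, forced regrowth, and transmission grafts before rejecting anything.

These seedlings have their own roots, though, and no infected tissue is grafted to them. Psyllid feeding ended eighteen months ago. Nothing is topping up the signal, and leftovers from that summer would not plausibly give strong, steady readings in wood that grew afterward. The bacteria must have multiplied in the seedlings themselves. The negative blanks and unexposed plants also argue against contamination.

I'll therefore read the qPCR in the ordinary way, record the six as infected, and take them off the shortlist without waiting for graft tests. The other twenty-four stay under observation, since natural exposure may simply have missed them.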